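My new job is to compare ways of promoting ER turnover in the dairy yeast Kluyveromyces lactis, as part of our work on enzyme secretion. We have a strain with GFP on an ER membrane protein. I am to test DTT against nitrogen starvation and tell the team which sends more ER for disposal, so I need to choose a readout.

Most people would compare free GFP bands, but those reflect proteolysis as well as delivery. In Saccharomyces, 8 mM DTT blocks vacuolar proteases. In fission yeast, on the strength of one unmatched comparison, DTT can give less cleavage yet more membrane-laden autophagosomes. I will treat a cleavage ranking in my species as unverified. Autophagosome counts would miss direct vacuolar uptake, which DTT triggers in Saccharomyces. I will mark vacuoles, image and blot the same cultures at 12 and 24 hours, and first try ranking by the fraction of GFP inside vacuoles.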